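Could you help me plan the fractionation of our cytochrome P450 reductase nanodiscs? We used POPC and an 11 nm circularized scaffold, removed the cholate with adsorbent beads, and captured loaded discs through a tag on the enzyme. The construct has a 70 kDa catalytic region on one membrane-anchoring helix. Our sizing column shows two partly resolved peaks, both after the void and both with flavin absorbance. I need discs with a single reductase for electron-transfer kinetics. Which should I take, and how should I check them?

Peaks like these arise because enzyme molecules are distributed among discs as the detergent is removed. Some discs receive none, some one, and some two. Your affinity step removed the empty ones, and the column now sorts the rest by hydrodynamic size.

More copies usually mean earlier elution. The exception arises when a wide, mostly buried protein crowds a closed belt. Another copy then replaces much of the lipid and can produce a more compact, later-eluting particle. Your enzyme has only one helix in the bilayer, with nearly all its bulk in solution, so take the later peak as the single-copy candidate and proceed normally.

1. Note the available space. Your bilayer is about 9 nm across, giving 64 nm² per leaflet and roughly 200 lipids in all. A helix occupying 1 to 1.5 nm² displaces about five at most. A second reductase thus costs a few kilodaltons of lipid while adding a whole catalytic region outside the disc.

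2. Run the column with a small injection volume and collect narrow fractions. Follow protein at 280 nm and flavin near 455 nm.

3. Pool the center and trailing side of the later peak. Set the overlap aside, and keep the earlier peak as the probable two-copy material.

4. Run both pools on a gel beside known amounts of reductase and scaffold. Convert band intensities to moles. Since each disc has two scaffolds, copies per disc equal twice the reductase-to-scaffold ratio, and your target ratio is 0.5. Look also for clipped enzyme that has lost its anchor.

5. Reinject the chosen pool. If a leading shoulder remains, trim it away, and use more scaffold and lipid per enzyme in the next assembly.

6. Determine the enzyme concentration from its flavin spectrum, check cytochrome c reduction, and begin your kinetics.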